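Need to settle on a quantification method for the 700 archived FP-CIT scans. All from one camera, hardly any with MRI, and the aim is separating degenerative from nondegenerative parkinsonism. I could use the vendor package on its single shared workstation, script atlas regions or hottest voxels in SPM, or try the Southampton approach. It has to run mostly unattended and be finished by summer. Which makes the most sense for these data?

I'd script the hottest-voxel method in SPM. It runs unattended, needs no MRI, tolerates small registration errors, and measures the putamen separately, which is where degeneration shows first.

I'd set it up like this:

- Check that the reconstruction and attenuation correction stayed the same across the archive, since settings can change even on one camera.
- Normalize to an FP-CIT template with an affine transform and 2 mm voxels, preserving concentrations. Nonlinear warping can stretch a diseased striatum toward a normal shape.
- Use generous, nonoverlapping masks and average the hottest voxels, starting from about 10 mL per putamen and 5 mL per caudate.
- Scale the putamen count to round(1250 × DET^0.6), where DET is the absolute determinant of the native-to-template affine in millimeters (around 1.4, larger for smaller heads). Normalization leaves small heads with oversized striata, so a fixed count inflates their ratios. Keep the masks comfortably above the largest count, and check that scaling weakens the correlation between ratio and DET in your normal scans.
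- Take the reference from the occipital cortex, or use the 75th percentile of the brain excluding the striata, thalami, brainstem, cerebellum and ventricles.
- Calculate the binding ratio as target divided by reference, minus one. Use the lower of the two putamen values as your main measure, adjusted for age.

Pilot it on 30 to 50 scans, including some with very low uptake, then freeze the settings. Have the script save a mask overlay for every scan, so you can review all 700 in a day or so. Derive the cutoff from your own data with cross-validation, ideally against follow-up diagnoses, because published cutoffs transfer poorly.

The alternatives suit different circumstances:

- Fixed atlas regions are simpler and useful for anatomical subregions, but more sensitive to misregistration.
- Southampton reduces the effect of resolution differences, which matters most across cameras. It measures the whole striatum, diluting early putamen loss, and is sensitive to enlarged CSF spaces.
- The vendor package is better for clinical reporting against a normal database. Here I'd use it to cross-check the pilot, and as your fallback if it supports batch processing.

Start collecting the follow-up diagnoses now, as they are more likely than the processing to threaten your summer deadline.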